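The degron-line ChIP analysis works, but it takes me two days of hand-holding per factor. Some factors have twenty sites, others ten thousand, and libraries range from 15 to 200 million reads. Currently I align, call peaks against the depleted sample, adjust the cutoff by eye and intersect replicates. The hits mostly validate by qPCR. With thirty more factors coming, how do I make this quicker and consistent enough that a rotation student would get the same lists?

Replace the cutoff by eye with one fixed statistical rule, and put everything in a Snakemake or Nextflow workflow driven by a sample sheet. I'd find candidate sites generously, then test which lose signal on depletion. That suits both twenty sites and ten thousand, and avoids intersections, which let the worse replicate dictate your list.

Align with Bowtie2, keep reads with MAPQ of at least 30, and remove duplicates and blacklisted regions. Call candidates with MACS at p of 0.001 on pooled untreated and depleted reads, using input or no control. Calling directly against the depleted sample is probably part of your trouble, because MACS scales the deeper library down, making sensitivity depend on the shallower one.

Count reads in 400 bp windows around the summits for each replicate, and compare conditions in DESeq2 or edgeR. Normalize on 10 kb background bins, or on spike-in if you have it, because normalizing on peaks erases real signal when most sites fall together. Start with an FDR of 0.05 and at least a twofold loss. This needs two replicates per condition, preferably three. For factors with only one depleted sample, use IDR at 0.05 on relaxed calls against input, followed by the same fold filter. IDR is unreliable with very few peaks, so give it hundreds of candidates or more and review those factors individually.

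Tune the thresholds once on three or four finished factors spanning your range, using your qPCR positives and negatives, then freeze the settings and software versions. For new libraries, aim for 30 to 40 million usable reads in both conditions. Where a factor has few sites and its ChIP is roughly ten or more times deeper than the control, calling on every read can lose real peaks. Have the workflow check this by also calling five random subsets near the control's depth, drawn with fixed seeds before duplicate removal, and add any consistently recovered peaks to the candidates.

Have each run report usable depth, replicate agreement, motif enrichment, an MA plot and browser snapshots of sites around the cutoff. Don't fail factors on fraction of reads in peaks, which penalizes those with few sites. If strong peaks barely fall, check depletion by western before touching thresholds. Finally, have the student rerun a finished factor from the written instructions alone and compare lists.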